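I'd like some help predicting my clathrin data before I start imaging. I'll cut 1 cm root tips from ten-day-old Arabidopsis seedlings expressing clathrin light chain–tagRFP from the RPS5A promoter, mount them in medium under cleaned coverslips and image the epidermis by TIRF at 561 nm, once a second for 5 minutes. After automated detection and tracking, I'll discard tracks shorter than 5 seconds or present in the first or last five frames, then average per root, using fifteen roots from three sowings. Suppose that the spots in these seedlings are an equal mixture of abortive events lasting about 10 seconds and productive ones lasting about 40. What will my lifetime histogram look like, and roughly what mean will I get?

From an epidermal cell's position, the main disturbances are a cut several millimetres away and then confinement under glass. Wound signals arrive quickly, and prolonged confinement can bring hypoxia, drying and compression. However, the cell retains its turgor and local reserves, and a freshly mounted tip should sustain endocytosis through a five-minute movie. Mount each just before imaging, without squashing it.

The cell is also making tagged light chain from a non-native promoter. This could alter coat behaviour, but your assumed lifetimes already describe these seedlings, so only detectability remains. Missing a dim second or two at each end would shorten tracks slightly. To push the mean to 30 seconds, you would need to lose over half the abortive events selectively, which is unlikely with clear spots.

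Your filters have a smaller effect. The usable window is about 290 seconds, so a 10-second event has about 280 possible starting times and a 40-second event about 250. The retained mixture is therefore roughly 53:47, giving a mean near 24 seconds instead of 25.

Expect a peak near 10 seconds and a second, probably lower and broader, near 40, with nothing below 5 seconds and per-root means of roughly 24–25 seconds. If each class has widely spread lifetimes, the peaks will merge into an early peak with a long shoulder, and the 5-second cutoff will lift the mean by a few seconds. Show the histogram alongside the mean, since the mean describes neither class.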